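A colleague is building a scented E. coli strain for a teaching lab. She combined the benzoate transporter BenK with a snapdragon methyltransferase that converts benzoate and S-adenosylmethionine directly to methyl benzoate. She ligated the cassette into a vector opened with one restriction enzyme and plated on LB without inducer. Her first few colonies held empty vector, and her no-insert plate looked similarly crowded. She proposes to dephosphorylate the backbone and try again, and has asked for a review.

Empty clones commonly arise when a singly cut vector closes on itself, or when some vector escapes digestion. Either gives resistant colonies without an insert, and a crowded no-insert plate points to this kind of background.

A benzoate transporter does invite a second thought. When it is paired with a CoA ligase or CoA-transferase, promoter leak and traces of substrate in LB may strand the cell's CoA as benzoyl-CoA. Correct clones can then go missing, and adding an enzyme that consumes the thioester is more useful than repeating the ligation. Her enzyme, though, methylates the free acid using S-adenosylmethionine. It makes no CoA thioester, so there is no trapped CoA for an added enzyme to release.

Her proposal is the right one. She should digest the vector completely, dephosphorylate it, purify it from a gel, and ligate with about a threefold molar excess of phosphorylated insert. She should repeat the no-insert control and look for a clear drop in background. Because the cassette can enter either way round, she should screen for orientation before sequencing. The design can stay as it is.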